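You might read a dense web of connections in a brain scan as evidence that everything talks to everything. But divide resting activity into only a few networks, and distinct signals probably get squeezed into one time course, creating links that aren't there. Allow more components and the web thins. The analyst's count appears to leak into the findings.

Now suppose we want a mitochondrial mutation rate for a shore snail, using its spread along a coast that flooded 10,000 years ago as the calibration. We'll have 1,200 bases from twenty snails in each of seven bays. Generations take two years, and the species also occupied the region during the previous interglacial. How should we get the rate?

Any method must decide how many episodes the data contain, and deciding wrongly pushes the error into the estimate. Arlequin's spatial expansion model permits one, much as the coarse scan analysis permits too few networks. If pairwise differences form two nonzero peaks, its time parameter τ tends to track the dominant one, even with an acceptable fit. Assign an older peak to the flooding, and your rate is too fast.

So inspect each bay's distribution, and the pool of connected bays, first. If two peaks recur, simulate single and successive expansions, and compare your data with the envelopes of 1,000 replicates. Only if the younger peak is credibly the flooding should you calculate a provisional rate per site per generation: its mode times generation time, divided by twice the product of sequence length and elapsed years.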